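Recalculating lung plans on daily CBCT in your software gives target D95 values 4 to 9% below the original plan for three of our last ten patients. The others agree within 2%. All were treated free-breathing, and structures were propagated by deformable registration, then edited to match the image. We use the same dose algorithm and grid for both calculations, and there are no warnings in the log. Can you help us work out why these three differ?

My first suspect is CBCT number error, since scatter and truncation vary between patients and lung dose is sensitive to density. Real anatomical change could give the same drop, though, so have these three reviewed promptly.

1. The densities may be wrong. Compare lung, tumour and chest wall HU with the planning CT, and check the calibration curve and any anatomy outside the field of view. Use a corrected CBCT or deformed planning CT if they disagree.
2. Anatomy or position may have changed. Look for tumour baseline shift, effusion or atelectasis, and confirm that the registration includes the treatment couch shifts. Persistent changes call for a new 4DCT and possibly a replan.
3. The targets may not be equivalent. Free-breathing CBCT blurs the tumour, and edits that add low-density lung or extend into the penumbra lower D95. Compare volumes and centroids, and edit to the same target definition.

To separate these, first copy the original target rigidly onto the CBCT. If D95 recovers, the difference lies in the contour or tumour position. If it doesn't, apply identical bulk densities to both scans. Agreement then points to HU error, while a remaining gap points to anatomy or registration. Include one well-behaved patient as a control.

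If it remains unexplained, send us anonymised images, structures, registrations, plans and doses for those four patients.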